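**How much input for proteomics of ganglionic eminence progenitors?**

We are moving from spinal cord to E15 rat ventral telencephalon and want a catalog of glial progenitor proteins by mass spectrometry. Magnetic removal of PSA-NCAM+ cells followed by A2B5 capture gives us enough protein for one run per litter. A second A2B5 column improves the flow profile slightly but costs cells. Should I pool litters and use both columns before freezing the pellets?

**Accepted answer**

Find out how many of those cells are progenitors first. Telencephalic neurons can be A2B5+/PSA-NCAM− too, and they will bind your second column. Dorsally, they outnumber progenitors roughly four to one at this age. Don't assume that ratio ventrally: label a fresh sample for βIII-tubulin and calculate usable input as cell count × negative fraction.

If it shows no neurons, freeze your pellets. If it does, spend about a week growing the cells at 37°C on fibronectin/laminin, using DMEM/F12, N2-type supplements and 10 ng/mL bFGF without serum. Split them twice and throw away nonadherent cells. Neurons fare badly in this medium and reattach poorly, while progenitors expand. Swapping bFGF for PDGF-AA would cost you the progenitors.

This works for ventral tissue, though the evidence is sparse. Check that a spare well has no βIII-tubulin signal in 300 cells and that the cultures generate both glial types without generating neurons. Rinse thoroughly to reduce medium proteins, harvest on a fixed schedule, and label your catalog as coming from culture-expanded cells.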